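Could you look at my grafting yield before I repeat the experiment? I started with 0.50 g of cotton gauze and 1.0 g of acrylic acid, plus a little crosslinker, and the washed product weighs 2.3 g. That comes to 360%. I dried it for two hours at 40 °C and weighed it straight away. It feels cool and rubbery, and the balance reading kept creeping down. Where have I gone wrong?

Your sample is still wet. The cool feel and falling reading come from evaporation, and the rubberiness fits too, since dry poly(acrylic acid) is hard and glassy. Your arithmetic is right, but 0.50 g of gauze plus 1.0 g of monomer can give only about 1.5 g, or a 200% gain. At least 0.8 g is therefore something else, and two hours at 40 °C is far too little to dry a hydrogel.

You can probably rescue this measurement without repeating the reaction. Cut the sample up in a tared dish and dry it at 50 to 60 °C for 24 hours, under vacuum if possible. Cool it in a desiccator, weigh it covered, and continue until readings several hours apart agree within 2 or 3 mg. An ordinary oven may take a few days. Avoid going much hotter, which can cause extra crosslinking. Dry some untreated gauze alongside to correct your starting mass, since cotton holds around 7% moisture.

If it levels off above 1.5 g, soak it in several changes of deionised water to remove residues and dry it again. If you neutralised the acid or washed with base, sodium also adds weight, raising the ceiling to about 1.8 g. A dilute HCl wash followed by thorough rinsing returns it to the acid form.

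Report the final figure as weight gain, because crosslinked poly(acrylic acid) can stay in the weave without being bonded to it. To estimate grafting itself, include a run without crosslinker next time and extract it thoroughly with hot water.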